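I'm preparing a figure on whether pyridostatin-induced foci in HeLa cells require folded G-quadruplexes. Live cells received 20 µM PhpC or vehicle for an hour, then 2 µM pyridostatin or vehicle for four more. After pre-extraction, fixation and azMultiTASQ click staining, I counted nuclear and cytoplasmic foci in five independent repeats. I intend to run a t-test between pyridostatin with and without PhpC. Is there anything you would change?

Test whether pyridostatin produces a smaller rise when PhpC is present. PhpC alone may increase azMultiTASQ foci, especially cytoplasmic ones, so your two groups could match despite real suppression. That effect is not firmly established, so plot PhpC against vehicle too.

Within each repeat and compartment, divide the combination mean by the PhpC-only mean. Divide that result by the pyridostatin-to-vehicle ratio, which should clearly exceed one. Test whether the five logged values average below zero. Finally, confirm that pyridostatin also adds fewer foci over PhpC than over vehicle, since a bigger denominator alone reduces fold changes.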